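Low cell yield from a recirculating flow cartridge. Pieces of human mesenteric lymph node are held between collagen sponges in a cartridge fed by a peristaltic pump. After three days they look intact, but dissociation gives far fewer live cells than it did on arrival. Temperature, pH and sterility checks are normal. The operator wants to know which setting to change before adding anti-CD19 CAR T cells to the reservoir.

**Likely cause:** Sponges hold the piece in place but let its lymphocytes wash away, probably because these cells are weakly anchored. Viability suffers too. To check, count cells in the drained loop and calculate retention as tissue cells / (tissue cells + medium cells).

**Remedy:** Replace the sponges with 0.5% agarose. Cover four 3 mm cubes with 300 µL at 40 °C, let it set, and secure the gel where medium can flow past. Keep the pump running, since static culture appears worse. Cytokine supplements are unlikely to help.

**Adding T cells:** Leave the gel on. Although its pores seem too narrow, a few CAR T cells reach the tissue and measurably deplete B cells. At 24 hours, add one CFSE-labeled T cell per tissue B cell. Harvest 48 hours later, compare live B cells with a matched cartridge given untransduced cells, and confirm entry in sections.

**Verification:** Evidence is limited and comes from back-and-forth perfusion. Pilot both mounts in your loop, comparing retention and viability relative to the donor's fresh tissue.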